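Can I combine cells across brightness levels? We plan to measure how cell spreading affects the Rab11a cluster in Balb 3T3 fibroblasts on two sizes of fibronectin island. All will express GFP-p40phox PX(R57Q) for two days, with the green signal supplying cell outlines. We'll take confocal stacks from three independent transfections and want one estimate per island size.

An expressed probe in every group raises the possibility of a shifted baseline. A tagged yeast prion fragment, for example, can conceal a real difference between variants. But interference needs a hold on the machinery.

Ordinary PX gets that hold by binding PI3P. It can then mimic Vps34 inhibition and disperse Rab11a, which neither dim expression nor normal transferrin release excludes. Your R57Q variant doesn't bind PI3P, so it can't sequester it, and the cluster should remain.

Go ahead and combine the cells that you can outline reliably. Calculate each cell's background-corrected juxtanuclear share of Rab11a, average by island size within each transfection, and compare the three pairs of means.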